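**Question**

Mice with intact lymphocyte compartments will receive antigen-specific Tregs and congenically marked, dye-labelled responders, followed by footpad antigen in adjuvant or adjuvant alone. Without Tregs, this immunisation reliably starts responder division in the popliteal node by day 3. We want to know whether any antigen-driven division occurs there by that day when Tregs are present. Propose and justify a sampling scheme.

**Model answer**

Division driven by an empty lymphoid compartment is no concern, since these hosts have normal lymphocyte numbers.

Sampling a node does mean observing a pool with an outflow, and such a pool cannot by itself give a production rate. Labelled bacterial walls can glow steadily during rapid renewal because incoming label offsets losses. Tregs appear to reduce the outflow of divided responders, so a day 3 comparison with Treg-free mice can hide or reverse suppression.

Here, however, we ask only whether division happens at all. Retention cannot make an undivided cell dilute its dye, and keeping divided cells in the node only makes them easier to find.

A single popliteal harvest on day 3 is therefore sufficient. Gate on live, congenically marked responders and look for dye-diluted peaks beyond those in adjuvant-only mice.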